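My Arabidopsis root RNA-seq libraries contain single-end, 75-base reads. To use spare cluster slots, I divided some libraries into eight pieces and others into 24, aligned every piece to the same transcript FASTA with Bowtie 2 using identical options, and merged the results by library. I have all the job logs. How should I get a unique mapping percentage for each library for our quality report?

Sum the reads that aligned exactly once across each library's logs, divide by the summed input reads, and multiply by 100. Check that the denominator matches the original FASTQ count.

Splitting can inflate uniqueness with default HISAT2, whose separate processes learn fewer splice junctions and apparently overlook alternative placements. You used Bowtie 2, which learns no junctions and aligns each read independently, so eight pieces and 24 are comparable. Report the percentages without adjustment, stating that they refer to transcripts, where isoforms often share sequence.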